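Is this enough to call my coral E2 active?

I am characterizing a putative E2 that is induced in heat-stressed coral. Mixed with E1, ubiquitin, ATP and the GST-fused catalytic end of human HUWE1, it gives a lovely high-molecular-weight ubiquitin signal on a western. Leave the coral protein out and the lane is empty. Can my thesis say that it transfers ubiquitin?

Such signals arise whenever ubiquitin conjugates accumulate, whichever route the ubiquitin took. With shortened HUWE1, even an E2 variant lacking its catalytic cysteine can bring them about, so an inactive protein could give both your lanes. How often this happens is unknown.

Make the catalytic Cys-to-Ala version, verify that it folds but cannot charge, and run it at the wild-type concentration. Also demonstrate a reduction-sensitive E2–ubiquitin band in a ligase-free reaction. Claim transfer if that band forms and the mutation abolishes your smear. Until then, write that conjugation requires the preparation and its catalytic role is untested.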